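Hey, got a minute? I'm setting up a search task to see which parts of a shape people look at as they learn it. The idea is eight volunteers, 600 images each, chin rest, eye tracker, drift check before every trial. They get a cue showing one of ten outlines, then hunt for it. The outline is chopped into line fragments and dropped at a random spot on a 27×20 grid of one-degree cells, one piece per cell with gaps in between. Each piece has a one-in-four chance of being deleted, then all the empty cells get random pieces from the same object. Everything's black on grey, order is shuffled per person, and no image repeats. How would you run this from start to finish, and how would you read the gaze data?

Let me follow a fragment from outline to screen. It lands in one cell and either survives or is deleted, and then every empty cell is filled. Could the target patch give itself away without any shape knowledge? That would need a difference in density, contrast or fragment type visible in peripheral vision. Here every cell holds one black piece, deletions leave no holes, and the background comes from the same object, so those properties match. Gaps prevent a continuous line. Provided background pieces keep their orientations and within-cell offsets, what remains is mainly their arrangement, which is the intended signal. I don't expect pop-out.

Next I'll follow that fragment into the gaze record. Tracker error is roughly half a degree, and a fixation takes in several cells. That is enough to blur neighbouring pieces, but should preserve preferences between parts several degrees apart, so I'd interpret stretches of contour.

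I'd run it as designed. I'd save each image's target position and every cell's contents, marking surviving and replaced pieces. After practice on separate shapes, I'd run three sessions of 200 trials, balanced across outlines, with breaks and nine-point calibration. Each trial would go cue, central drift check, then search until a keypress or about 30 seconds, with gaze on the target at the keypress counting as a hit.

For analysis, I'd remove blinks and tracking losses, then plot hits, search time and fixation count against exposures to each shape. I'd separate searching from inspection at the first target fixation, convert fixations to object-centred coordinates and smooth by about a degree. I'd compare each part's fixations with a baseline allowing for fragment survival and the tendency to look at an object's centre, then compare early and late maps within each person. Finally, I'd use the random deletions as a cross-check: if losing a favoured part slows detection, people were using it as well as looking at it.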